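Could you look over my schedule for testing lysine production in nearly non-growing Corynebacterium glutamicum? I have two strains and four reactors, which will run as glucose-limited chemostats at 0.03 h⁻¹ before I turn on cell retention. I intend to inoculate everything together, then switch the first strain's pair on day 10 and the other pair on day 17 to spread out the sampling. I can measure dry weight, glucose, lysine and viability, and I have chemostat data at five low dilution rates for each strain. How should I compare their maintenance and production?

Stagger your inoculations by a week so that every culture is the same age at its switch. Volume changes equal dilution rate times hours, so your present schedule gives one strain about seven and the other about twelve. You could not separate a strain effect from a history effect.

Both exceed the customary five, but that only tells you the original medium has washed out. Nor does a small number of extra generations guarantee equal adaptation. For recombinant Komagataella phaffii, a similar wait can bring roughly twice the maintenance, with poorer survival and biomass yield. Support for this is limited to one strain and dilution rate, so match durations as a precaution without expecting the same size in your bacterium.

First, write down an earliest and a latest switch time. Day 10 is a reasonable provisional target if steady state is confirmed. Put both strains in each week's pair, and absorb delays before inoculation.

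Second, follow viability throughout retention, since dead cells stay in the vessel. With negligible lysis, growth rate μ is the rate of total biomass increase divided by viable biomass.

Third, fit maintenance, mS, to each reactor's biomass accumulation using qS = μ/YXS + mS + qP/YPS. Express glucose uptake qS and lysine production qP per viable biomass. YXS and YPS are the maximum biomass and lysine yields.

Fourth, build a prediction from your existing data. Regress qS − qP/YPS on μ for each three neighbouring dilution rates, and take parameters where they settle. Without appreciable production or death, viable biomass tends toward D × CS/mS, where D is perfusion rate and CS is feed glucose concentration. Lysine production will lower that plateau. For any further shortfall, check chemostat duration, leaks and feed preparation.

Finally, keep any overdue run separate. Before allowing a looser schedule, compare replicates of one strain at two durations.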